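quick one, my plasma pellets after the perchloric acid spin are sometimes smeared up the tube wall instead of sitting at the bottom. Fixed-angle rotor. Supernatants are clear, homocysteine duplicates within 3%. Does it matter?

No, it doesn't matter. A fixed-angle rotor drives the precipitate against the outer wall, and acid-precipitated protein sometimes sticks there instead of sliding down. Clear supernatants and duplicates within 3% show that the separation is working.

Load the tubes with the hinges facing outwards so the pellet is always on the same side, then pipette from the opposite side without scraping the wall. If you dislodge any flakes, spin again for five minutes at around 12,000 g before transferring to the vial.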